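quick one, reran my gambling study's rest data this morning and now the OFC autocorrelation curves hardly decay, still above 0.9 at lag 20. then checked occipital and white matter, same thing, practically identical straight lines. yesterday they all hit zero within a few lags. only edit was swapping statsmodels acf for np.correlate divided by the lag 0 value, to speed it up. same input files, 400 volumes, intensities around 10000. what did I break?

You almost certainly lost the mean subtraction. Statsmodels acf demeans the series for you, and np.correlate doesn't. With intensities around 10000, every product is roughly 10000 squared, which swamps the fluctuations, so you're just measuring how many samples overlap at each lag. That gives the straight line (400 - k)/400 at lag k, whatever the tissue.

1. Check your value at lag 20. It should be almost exactly 380/400, or 0.95, which confirms the cause.

2. Convert to float and demean each series with `x = np.asarray(x, dtype=float)` and `x = x - x.mean()`. Then use `r = np.correlate(x, x, mode="full")[len(x)-1:]` and `r = r / r[0]`.

3. Compare a few series against the old method with `np.allclose(r[:41], acf(x, nlags=40))`. They should match to rounding error, unless you previously used `adjusted=True`, in which case multiply each lag by 400/(400 - k).

4. Regenerate anything computed from this morning's curves, including fitted timescales. Your input files and yesterday's results are unaffected by this bug.

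For speed, the bigger gain usually comes from dropping the Python loop over voxels. With a float array X shaped time by voxels, demean using `X = X - X.mean(axis=0)`, then compute `F = np.fft.rfft(X, n=800, axis=0)`, `R = np.fft.irfft(np.abs(F)**2, n=800, axis=0)[:41]` and `R = R / R[0]`. Padding to 800 stops the end of the series wrapping round onto the start. Mask out constant voxels first to avoid dividing by zero, and work in chunks of about 10000 voxels if memory is tight.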